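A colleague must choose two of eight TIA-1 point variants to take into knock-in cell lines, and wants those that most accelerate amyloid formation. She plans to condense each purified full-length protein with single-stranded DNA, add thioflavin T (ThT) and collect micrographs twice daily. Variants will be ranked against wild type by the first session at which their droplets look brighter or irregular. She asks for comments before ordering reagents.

The ranking needs a different basis, because its reference may never register an event. Wild-type TIA-1 with single-stranded DNA forms fibrils while its droplets look as round and as bright as before. A fast variant could therefore be placed last, and the cell work spent on whichever ones happen to clump.

She should read total ThT fluorescence from each mixture, starting when it is made. Alongside, she needs a blank of DNA and dye and, ideally, TIA-1 lacking residues 336–360, which condenses without detectable fibrils. For every curve that clearly exceeds these controls and levels off, she should take the time to half-maximum, repeating with independent preparations. A curve with two phases gets two half-times.

Negative-stain electron micrographs of fresh and aged material must then confirm that fibrils have appeared. Any variant for which the two methods conflict needs another assay before it is ranked. Droplet photographs should contribute nothing to the score, even as a tiebreaker.

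The cell lines should go to the two variants with confirmed fibrils whose half-times fall furthest, and reproducibly, below wild type.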